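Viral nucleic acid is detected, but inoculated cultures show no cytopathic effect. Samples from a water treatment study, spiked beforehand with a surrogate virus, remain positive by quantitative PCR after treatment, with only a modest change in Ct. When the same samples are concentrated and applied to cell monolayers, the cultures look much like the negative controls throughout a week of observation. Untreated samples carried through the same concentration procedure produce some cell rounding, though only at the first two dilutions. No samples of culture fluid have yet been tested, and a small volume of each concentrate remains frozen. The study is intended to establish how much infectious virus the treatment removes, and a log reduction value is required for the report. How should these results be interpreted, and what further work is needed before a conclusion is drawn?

The treatment has probably inactivated virus while leaving its PCR target largely intact, as is common with UV or chlorine. However, the weak untreated control supports a reduction of only about one to two logs at best, assuming tenfold dilutions, and the rounding could be concentrate toxicity. No log reduction value is defensible yet.

First, test the culture fluids by qPCR and passage them onto fresh cells for another week, freezing and thawing the monolayers if available. Rising genome copies or transmissible cytopathic effect indicates infection, whereas toxicity fades on passage.

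Before thawing the concentrates, titrate the spike stock alone and in concentrated unspiked water, and include unspiked concentrate alone. A low stock titer points to a weak spike or insensitive cells, a drop in concentrate to interference, and rounding without virus to toxicity. Measure recovery through concentration too. Then thaw the concentrates once and titrate them together by plaque assay or TCID50.

Calculate the reduction as log10 of the untreated titer over the treated titer, corrected for volumes and recovery. If treated samples remain negative, report a "greater than" value using the 95% detection limit, about three infectious units per total volume tested. If that falls short of the target, repeat with disinfectant quenched at sampling, larger assay volumes and enough spike to recover one to two logs more than the reduction required.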